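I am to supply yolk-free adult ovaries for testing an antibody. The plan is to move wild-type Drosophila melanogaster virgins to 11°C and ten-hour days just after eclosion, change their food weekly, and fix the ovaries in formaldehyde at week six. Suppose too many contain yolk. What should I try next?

My instinct is to extend the treatment, which presumes that its effect accumulates. But sustained challenges often become less effective, probably as the system adjusts. Even freshly repeated mood clips lose influence over people's choices, for no known reason, while still altering their mood. Extra cold could likewise give me more yolk and cost me weeks.

I need the particular timetable of these flies. Roughly half carry yolk at one to two weeks, it is scarcest near three, and it returns in about half by six to nine despite continued cold. So I will try three weeks next, with four groups of ten at each of weeks 2, 3 and 4 to locate this strain's short spell of deep arrest. I will harvest at the minimum, inspecting every ovary.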